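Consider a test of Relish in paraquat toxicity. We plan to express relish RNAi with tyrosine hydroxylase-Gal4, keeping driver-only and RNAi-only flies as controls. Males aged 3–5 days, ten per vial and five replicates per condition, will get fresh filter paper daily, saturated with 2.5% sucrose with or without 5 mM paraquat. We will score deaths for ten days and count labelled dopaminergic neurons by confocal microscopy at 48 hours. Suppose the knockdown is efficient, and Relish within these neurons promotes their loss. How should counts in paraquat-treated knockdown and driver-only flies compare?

Paraquat imposes oxidative stress to which dopaminergic neurons are vulnerable. If Relish within them promotes their loss, efficient knockdown should spare some of the cells that drivers alone would lose.

One alternative is that altering these neurons reduces feeding, so that knockdown flies simply swallow less poison. Dopamine does influence feeding, but you are reducing an immune transcription factor rather than silencing the neurons. Intake would have to fall substantially to mimic clear protection, and the paper is the flies' only food and water for two days. A large difference seems unlikely, and a short dye-feeding assay would check it.

Stressed neurons can also lose their label before they die, particularly with tyrosine hydroxylase staining. That could exaggerate apparent cell death, but it should not reverse the comparison.

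I would therefore expect paraquat-treated knockdown flies to retain more labelled dopaminergic neurons at 48 hours than treated driver-only flies, with counts closer to those of their sucrose-fed siblings. RNAi-only flies should resemble driver-only flies, and the genotypes should be similar on sucrose alone. Compare matched clusters, such as PPL1, where the difference may be only a few cells. Rescue may be partial because paraquat also causes damage independently of Relish.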